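**Weak Biolog plates can reflect the inoculating fluid**

When profiling a bacterium's nutrient use on Biolog Phenotype Microarrays, consider the suspension medium before trusting negative wells. *Photorhabdus* grows and respires poorly in the standard fluid, IF-0a, and does not use inorganic nitrogen in these assays. The standard protocol could therefore make usable substrates look negative. In supplemented, modified M9 at 28°C, *P. luminescens* TT01 and *P. asymbiotica* ATCC43949 respire on many carbon sources.

**Inhibition or missing nutrients?**

One possible explanation is that IF-0a inhibits the cells. Another is that it lacks something they need, such as usable nitrogen, minerals or buffering. The working recipe changes both the base fluid and the supplements, so copy it whole before varying its parts.

**The modified M9 recipe**

1. Prepare 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A.
2. Carbon plates (PM1 and PM2) need a supplement, probably for nitrogen. Start with 0.05% w/v Casamino Acids, but pilot this, as the recipe is also given with 0.5% casein. For nitrogen plates (PM3B), add 20 mM D-mannose instead.
3. At 37°C, also add 1× RPMI vitamin mix. Even then, *P. asymbiotica* uses few substrates, and most *Photorhabdus* cannot grow above 34°C.
4. Suspend cells from LB agar (48 hours, 28°C) to 85% transmittance, dilute 1:100 in the matching mix, dispense 100 µL per well, and read for 48 hours.

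**Comparing the fluids on your strain**

On a plain microplate at 28°C, run IF-0a beside modified M9 with identical dye, cell density, 20 mM mannose and 0.05% Casamino Acids. Include blanks without mannose, because Casamino Acids also supply carbon.

If both give similarly strong color above their blanks, supplemented IF-0a works for mannose; check weaker substrates and nitrogen plates before relying on it. If only M9 does, the base fluid matters, whether through an inhibitor, salts or buffering. If neither does, check inoculum, viability and whether your strain uses mannose.

**Where the standard protocol still holds**

Don't assume that the problem carries over to other *Photorhabdus* strains or to *Xenorhabdus*; check first. For unrelated bacteria that respire well in IF-0a, keep it. Even with *Photorhabdus*, osmolyte and pH plates (PM9 and PM10) work in the standard IF-10 medium without supplements. A well repeatably above its negative control in IF-0a still counts as positive.

**Before scoring a substrate as unused**

If *Photorhabdus* plates are weak in IF-0a, withhold judgment on the negatives. Compare the fluids with matched supplements, and try the complete M9 recipe as your first remedy.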